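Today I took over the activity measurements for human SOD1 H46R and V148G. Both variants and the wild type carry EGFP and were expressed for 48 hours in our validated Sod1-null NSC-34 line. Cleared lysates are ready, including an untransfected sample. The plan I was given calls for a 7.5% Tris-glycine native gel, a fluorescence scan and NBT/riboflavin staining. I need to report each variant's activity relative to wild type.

These cells are Sod1-null, which settles my choice of tag. In ordinary mouse cells I would switch to tdTomato, because endogenous SOD1 sits too close to the EGFP fusion on this gel and its activity gets credited to the construct. My lysates contain no mouse SOD1, so I will follow the plan with the samples I have.

First I will dilute the wild-type lysate to find a load that keeps both readouts proportional to input. Then I will run everything together in the cold, with the untransfected sample as my routine blank. I will image EGFP before staining and match the two pictures afterward.

For each lane, my value is fusion clearing minus background, divided by the fluorescence of those same bands. Dividing again by the wild-type value gives the requested comparison. I will mark monomers, dimers and larger forms, keep my selection consistent between lanes, and record the proportion of dimer separately. My report will explain that these numbers describe soluble fusion protein and partly reflect how much copper it carries.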